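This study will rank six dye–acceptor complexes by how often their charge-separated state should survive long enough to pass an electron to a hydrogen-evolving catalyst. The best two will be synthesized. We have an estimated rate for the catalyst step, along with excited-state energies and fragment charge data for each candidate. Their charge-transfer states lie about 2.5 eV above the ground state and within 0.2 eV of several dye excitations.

Survival depends on recombination, so couplings will come from multistate fragment charge difference, ground state included. Pairwise treatment multiplies mixing errors by the large gap and can exaggerate recombination couplings 30- to 100-fold, even for fairly pure states, against roughly threefold either way for separation. Good candidates could thus be rejected.

We will diagonalize the full charge-difference matrix, transform the Hamiltonian accordingly, rediagonalize its neutral and charge-transfer blocks, and take the interblock elements. Because evidence across laboratories is inconsistent, we will add states until convergence and compare both treatments' rankings before synthesis.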